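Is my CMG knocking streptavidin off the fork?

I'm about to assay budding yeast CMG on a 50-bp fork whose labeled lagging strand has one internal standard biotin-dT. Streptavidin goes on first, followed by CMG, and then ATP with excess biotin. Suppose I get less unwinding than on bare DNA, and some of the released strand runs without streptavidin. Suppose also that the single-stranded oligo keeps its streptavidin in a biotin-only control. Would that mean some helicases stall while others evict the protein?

Neither conclusion would follow, because both observations can arise without a moving helicase meeting the protein.

Take the lower yield first. A streptavidin-type protein already on the lagging strand of a short fork can halve unwinding by interfering when CMG loads. This is established with traptavidin, and the size with your protein may differ. Blocked binding is the likeliest cause, though CMG may instead bind unproductively. Loading CMG first removes this inhibition regardless.

As for eviction, your control uses the wrong DNA. Streptavidin stays on single strands during a biotin challenge, but comes off internal biotin-dT in a duplex with no helicase present. Unwinding those vacated forks gives you protein-free strands.

Fix the attachment by ordering a PEG4 spacer between biotin and base, which greatly reduces release, or by using traptavidin on your existing fork. Traptavidin alone will not cure the loading problem. Test retention by exposing the coated duplex to free biotin without CMG for the assay's duration and at its temperature. Change the attachment again if it fails.

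Then rebuild the reaction in this order.

1. Load 50 nM CMG onto 5 nM protein-free fork in 0.1 mM ATPγS, allowing two hours at 37°C.
2. Saturate with the roadblock, taking the amount and time from a pilot gel shift.
3. Unwind for 10 minutes at 30°C after adding an equal volume of 5 mM ATP mix plus excess biotin.
4. Verify that as much DNA carries the roadblock as in a reaction with no free biotin, so you know it bound before unwinding.

Put this beside roadblock-free and roadblock-first lanes. If both orders reduce the yield, follow up with a single-turnover time course and a melting assay, as the protein might be stabilizing the duplex. If the CMG-first lane unwinds normally and its product still carries the protein, conclude that CMG passes the roadblock without removing it.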